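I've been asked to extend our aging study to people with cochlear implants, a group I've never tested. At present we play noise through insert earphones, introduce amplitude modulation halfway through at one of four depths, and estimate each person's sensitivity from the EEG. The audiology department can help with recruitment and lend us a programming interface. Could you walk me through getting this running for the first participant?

Keep your design, but modulate at 40 Hz and analyze the steady-state response in the modulated half. In implant users, the N1 and P2 after the change often vanish below full depth even when modulation is still encoded, so keep them secondary.

Deliver a pulse train directly to one electrode, since a processor's compression alters modulation depth. First confirm that the interface supports custom stimuli and EEG triggers, as clinical ones often don't, and that your ethics approval covers direct stimulation.

Recruit an adult with a compatible device and at least six months' use. With an audiologist, choose a mid-array electrode and measure threshold and comfortable level, using the clinical pulse width and staying within compliance limits. Use 500 pulses per second if sampling near 16 kHz, or 900 near 260 kHz. Keep your timing, define depths relative to dynamic range, and loudness balance the two halves.

Record Cz and FCz against the opposite mastoid, avoiding the coil, with any other hearing device removed. Confirm a response at full depth, then interleave your four depths and an unmodulated control, collecting about 200 trials each. Allow three hours, including a behavioral threshold, since this EEG estimate isn't a validated perceptual threshold.

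Implant artifact can mimic the response, so before filtering, interpolate from 100 µs before each pulse to 900 µs after (longer at 500 pulses per second). Record five minutes each at 34, 37, 40 and 43 Hz at full depth. The phase lag slope in degrees per hertz, divided by 360, gives the delay in seconds: expect 30 to 50 ms if neural and near zero if artifact. If neural, test each depth with Hotelling's T-squared and report the shallowest significant one as an upper bound on encoding threshold.

If the interface won't cooperate, play your noise through a loudspeaker at 65 dB SPL with adaptive processing disabled. That measures listener and processor together. There, or if artifact persists, use N1 and P2 alongside behavior.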